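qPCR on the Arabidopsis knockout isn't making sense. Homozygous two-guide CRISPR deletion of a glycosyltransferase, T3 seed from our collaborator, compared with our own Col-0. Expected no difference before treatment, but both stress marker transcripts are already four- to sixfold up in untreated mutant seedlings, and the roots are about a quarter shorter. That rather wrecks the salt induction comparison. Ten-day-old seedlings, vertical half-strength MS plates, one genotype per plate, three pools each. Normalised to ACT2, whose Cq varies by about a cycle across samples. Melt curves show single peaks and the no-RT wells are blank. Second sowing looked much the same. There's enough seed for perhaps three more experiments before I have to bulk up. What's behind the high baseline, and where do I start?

The baseline looks real, since one cycle of ACT2 variation explains only about twofold and the roots are shorter too. My best bet is mild constitutive stress from the knockout, but your comparison can't yet establish that.

1. Losing a glycosyltransferase can disturb cell walls, protein glycosylation or hormone balance. An independent allele or complementation would confirm this and exclude a second mutation.
2. Seed history or Col-0 background may differ between labs. Ask now for your collaborator's wild-type siblings or parental line, plus any second allele.
3. Separate plates confound genotype with drying and handling, although the repeat makes chance plate effects less likely.

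Start with one sowing of the mutant and both wild types on shared plates. Score germination, harvest quickly at the same time of day, and use four plates as replicates, adding PP2AA3 and UBC21 as references. If their wild type is also high, suspect seed source. If the difference vanishes, it was the plates. If only the mutant stays high, pursue the gene.

Bulk all lines side by side now. The salt experiment remains usable: test the genotype by treatment interaction on ΔCq values and show both baselines, since fold induction alone could make the mutant look unresponsive.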